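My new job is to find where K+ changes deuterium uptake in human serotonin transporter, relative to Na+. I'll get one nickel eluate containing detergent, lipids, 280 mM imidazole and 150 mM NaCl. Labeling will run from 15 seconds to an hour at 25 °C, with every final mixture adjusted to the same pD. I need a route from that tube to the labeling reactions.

Exchange is notoriously sensitive to acidity, but matching the final pD takes care of that.

The quickest route, dilution, would leave the same residue of purification on each side. Yet the same exposure doesn't guarantee the same response. Something that perturbs just one state survives the subtraction, and a control in the other state gives false reassurance.

At twentyfold overall, I'd have 14 mM imidazole, plus 7.5 mM unwanted sodium in the K+ arm. Imidazole leaves this protein's exchange largely alone in Na+ and, for reasons unexplained, increases it in K+. I could end up claiming that potassium loosens transmembrane segment 10, or overstating its effect on segment 12 and the C-terminal helix.

Since equalizing the imidazole won't cancel it, I'll remove it. I'll divide the eluate and dialyse against several changes of each target buffer, with detergent and lipids held steady. Once both portions pass a ligand-binding assay, I'll label them, and assign to the ion swap only the differences that then exceed my replicate error.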